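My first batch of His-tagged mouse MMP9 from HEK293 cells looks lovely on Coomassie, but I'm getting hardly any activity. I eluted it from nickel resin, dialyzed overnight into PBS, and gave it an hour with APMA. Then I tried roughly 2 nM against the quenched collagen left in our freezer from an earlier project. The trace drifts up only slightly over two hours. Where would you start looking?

I would suspect the substrate first, as your enzyme may be fine. Check which collagen it is. MMP9 does very little to native type I collagen and is much slower on type IV than on gelatin, so 2 nM could easily give that trace. DQ-collagen IV is also human collagen, and active mouse MMP9 at around 1 nM may leave it at baseline even when human MMP9 digests it well. An old stock may also have deteriorated. Try 1, 5 and 20 nM enzyme against fresh DQ-gelatin at 25 to 50 µg/ml, or a fluorogenic MMP peptide at 10 µM. Include substrate alone, an EDTA control in excess of the calcium (20 mM) and, if available, commercial active MMP9, preferably mouse. You should see a clear slope within 30 minutes at 37°C. Bacterial collagenase will tell you whether the old collagen can still light up, though not whether it suits your enzyme.

The next suspect is PBS. MMP9 needs calcium and zinc, and phosphate precipitates both. Exchange into 50 mM Tris pH 7.5, 150 mM NaCl, 10 mM CaCl2 and 0.05% Brij-35, with about 1 µM ZnCl2, and use this for activation and assay. The detergent matters because nanomolar enzyme is readily lost on plastic.

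Activation may also be incomplete after an hour, as full-length MMP9 is often left overnight. Incubate about 100 µg/ml enzyme with freshly prepared 1 mM APMA at 37°C, sampling at 0, 2, 6 and 24 hours. Check the pH if your APMA stock is in NaOH. Assay each sample on gelatin or peptide and look on a gel for a drop of roughly 10 kDa as the propeptide comes off, then use the earliest time that gives full activity.

If it is still quiet, run a few nanograms on a gelatin zymogram. Strong clearing means the protein can work, pointing to failed activation or copurified TIMP1 from the HEK293 cells, which you can check by western blot. No clearing, with a working positive control, calls for checking the construct and making a new batch in calcium-containing Tris buffer. Store that as proenzyme in single-use aliquots at −80°C.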